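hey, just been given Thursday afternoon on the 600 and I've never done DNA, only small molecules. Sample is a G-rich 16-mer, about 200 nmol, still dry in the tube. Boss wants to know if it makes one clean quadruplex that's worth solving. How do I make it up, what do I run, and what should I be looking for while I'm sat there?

Make it up in potassium buffer and run a water-suppressed 1D proton spectrum, since the imino region will largely answer the question. Use 20 mM potassium phosphate, 70 mM KCl, pH 7, in 90% H2O/10% D2O with a trace of DSS. Pure D2O would exchange away the protons you need. In 550 µL you'll have about 0.35 mM, which is plenty. By Wednesday, heat it at 95°C for five minutes and let it cool slowly. If it was HPLC purified, desalt first to remove triethylammonium.

At 25°C, lock, tune, shim and calibrate the 90° pulse. Use excitation sculpting (zgesgp on a Bruker) or WATERGATE, centred on water, with a 22 to 24 ppm width, a 1.5 to 2 second delay and 128 to 256 scans. Ask the facility manager for a working parameter set beforehand.

Look between 10.5 and 12.5 ppm. Each quartet gives four imino peaks, so you want eight for two quartets or twelve for three, sharp and of similar area, allowing for overlap. Extra weak peaks suggest minor folds, although below about 10% they're usually tolerable. A forest means several folds, and a broad hump suggests aggregation. Peaks at 12.5 to 14 ppm indicate Watson-Crick pairs, in loops or a competing hairpin or duplex. If there are no iminos, check the aromatics at 7 to 8.5 ppm: good signals there suggest unfolded DNA.

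If it's clean, take spectra at about 10 and 35°C to separate overlaps, then spend the remaining time on a NOESY with 250 to 300 ms mixing. Well-resolved imino to aromatic cross-peaks make it worth pursuing. If it's messy, reanneal a fivefold dilution in about 20 mM potassium, cool on ice and take more scans. If that fails, changing the flanking bases is usually next.

Save a little for CD and a native gel, because a symmetric dimer also gives one tidy set of peaks. If you see eight iminos, don't rely on the gel alone, since some loop arrangements make two-quartet monomers run alongside dimers. Several of the eight above 12 ppm hint at a monomer. Check afterwards by transferring the sample into D2O at the same concentration: a two-quartet monomer usually loses its iminos at once, while a stacked dimer's buried quartets keep some overnight.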